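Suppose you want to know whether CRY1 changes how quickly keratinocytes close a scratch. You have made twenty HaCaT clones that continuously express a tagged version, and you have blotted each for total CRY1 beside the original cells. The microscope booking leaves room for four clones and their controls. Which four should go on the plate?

Choose by repression, because dark bands can mislead you. CRY1 shuts down production of both itself and its PER stabilizers, so stronger activity can coexist with less protein than you started with. How often this happens is unknown, and your own blots will tell you whether it did.

Never make increased protein an entry requirement. Take every clone with any full-length tagged product, measure DBP transcripts, and pick four that repeatedly fall below the range of control replicates. Only then measure scratch closure, and report it as a test of increased CRY1 activity.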